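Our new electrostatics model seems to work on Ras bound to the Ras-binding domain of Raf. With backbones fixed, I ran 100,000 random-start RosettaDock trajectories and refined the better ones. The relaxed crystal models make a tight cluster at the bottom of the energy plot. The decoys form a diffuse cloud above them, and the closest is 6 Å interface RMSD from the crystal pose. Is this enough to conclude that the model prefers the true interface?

Your closest decoy is 6 Å away, which means that the search never found the one funnel you know exists. It could just as easily have missed a deeper, incorrect one. Refinement only draws poses in from around 3–4 Å, so extra work on the present clusters cannot settle this, and neither can a split-half check.

Replace the search stage with unbiased, low-resolution, rigid-body replica exchange. Tune three temperatures so that Raf is mostly attached at the coldest and mostly free at the hottest, with about a quarter of swaps accepted. Restrain drifting, and perform four independent five-million-step runs, two with the contact reward capped at −10. Swap and save every 1,000 steps.

Refine every pose from the two cooler levels whose interchain score is at most +10, matching the protocol used for 1,000 crystal-placement refinements.

Look for repeated detachment and rebinding, and for the same dense funnels across runs. If those appear and the native is clearly deepest, the model passes provisionally. A clearly deeper alternative fails it. Otherwise, the question stays open.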